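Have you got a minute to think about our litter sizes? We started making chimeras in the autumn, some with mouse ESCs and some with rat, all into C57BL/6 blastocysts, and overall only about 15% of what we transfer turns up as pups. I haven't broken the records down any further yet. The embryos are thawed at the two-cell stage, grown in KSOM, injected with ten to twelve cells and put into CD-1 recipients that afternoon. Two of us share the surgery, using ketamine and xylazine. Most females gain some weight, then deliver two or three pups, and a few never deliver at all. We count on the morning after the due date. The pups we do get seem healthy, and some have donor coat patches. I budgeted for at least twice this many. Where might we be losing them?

My first suspect is death after implantation, especially in the rat chimeras. Ten to twelve rat cells can contribute enough to kill an embryo, leaving the weaker chimeras as your healthy pups. Split your records by donor species, then by cell line and surgeon. If rat transfers are the poor ones, drop to five or six cells. If one line stands out, check its karyotype and mycoplasma status and thaw an earlier passage.

Next is loss at birth. Small litters produce big pups and difficult deliveries, and mothers can eat the casualties before you count. Check from E18.5, and have foster mothers ready for caesareans on overdue females.

The third possibility is poor implantation, since thawed, cultured B6 embryos are less forgiving. Inject only well-formed blastocysts, let them recover for an hour or two, and transfer 14 to 16 into day 2.5 recipients with clear corpora lutea. If one surgeon does worse, watch each other's technique.

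To separate these, have each surgeon transfer uninjected, mouse-injected and rat-injected embryos into separate females and open them around E16.5. Embryos with heavy rat contribution can be alive at E13.5 yet die by about E14.5, so looking earlier could falsely reassure you. That timing is approximate, so note the stage any dead fetuses reached. Many resorptions or dead fetuses in injected groups implicate the cells, while plenty of live fetuses points to late or birth losses. Few sites even in controls means embryos, recipients or surgery, so try fresh blastocysts next. Meanwhile, count implantation scars in females that never delivered, which costs no extra embryos.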